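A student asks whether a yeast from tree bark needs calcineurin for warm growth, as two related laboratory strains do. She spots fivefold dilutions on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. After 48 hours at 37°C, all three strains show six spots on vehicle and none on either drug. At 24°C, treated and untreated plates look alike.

**1. The bark isolate is stopped completely by both drugs. Why does that matter?**

Inhibitors risk understating dependence when a strain responds weakly. Both can then be falling short inside the cell, despite using different binding proteins and working in relatives. Such a strain needs a deletion, which will probably hurt more, and a liquid check of any residual growth on agar. This isolate leaves no surviving growth to explain, so the ordinary reading applies.

**2. Could general toxicity explain the empty plates?**

That is unlikely. Neither drug impairs growth at 24°C, and two chemically unrelated inhibitors give the same temperature-specific effect. Their shared target is the simplest explanation.

**3. What should she report?**

She should report that the inhibitors indicate strong calcineurin dependence at 37°C in all three strains. Losing n spots corresponds to roughly a 5^n-fold reduction, and losing all six puts the effect in the thousands or more, beyond the assay's range. She cannot rank the three strains, but she can answer her question without constructing mutants.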